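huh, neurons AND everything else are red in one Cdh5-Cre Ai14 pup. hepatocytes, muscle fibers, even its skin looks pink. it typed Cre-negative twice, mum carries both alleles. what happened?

Almost certainly the reporter recombined in mum's germline, which Cdh5-Cre lines sometimes do. If Cre removes the Ai14 stop cassette before the egg finishes meiosis, the pup can inherit a permanently active reporter without inheriting Cre. Every cell then makes tdTomato, enough to turn the skin pink, so your genotyping is probably right. Cre protein or RNA left in the egg can do the same just after fertilization, even to a reporter from dad.

The pink skin is close to diagnostic. For confirmation, run a PCR across the stop cassette on ear DNA, looking for the short, deleted product. Routine Ai14 genotyping usually can't tell the two forms apart.

Leave this pup out of experiments, including as a Cre-negative control, and don't breed from it, because the active allele is heritable. Check its littermates too. For future litters, cross Cre-positive males to Cre-negative Ai14 females, ideally using males without the reporter, since paternal recombination can also happen. Looking at ear punches under fluorescence makes a quick screen: you want red vessels against a darker background, and should reject any that glow uniformly. Depending on the line, Cdh5-Cre can also label sensory neurons, so red nerve fibers in a Cre-positive pup don't by themselves mean germline recombination.

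If mum also carries a floxed gene, genotype her pups for its deleted allele, as they could be carrying a whole-body null copy whether or not they are red.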